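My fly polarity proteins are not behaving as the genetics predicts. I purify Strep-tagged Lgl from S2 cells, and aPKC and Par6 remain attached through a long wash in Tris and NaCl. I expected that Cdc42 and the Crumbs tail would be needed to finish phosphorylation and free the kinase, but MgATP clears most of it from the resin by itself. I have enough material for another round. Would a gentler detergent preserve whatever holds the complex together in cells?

Spend that material on reloading ADP. Your long wash probably pulled this product out of aPKC, so ATP can enter without the slow exchange that Cdc42 and Crumbs appear to promote. Changing detergent would not refill the site.

Suspend the resin in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Divide it, and incubate one portion with 10 µM ADP. Use a small pilot to find the time beyond which ATP-only release falls no further. From then on, keep that portion away from nucleotide-free washes and use one ADP:ATP ratio.

Test each portion with buffer, 100 µM ATP, regulator mix, and ATP plus mix. The mix supplies 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs C-terminal peptide. Try each regulator singly too. Follow the aPKC:Lgl ratio for 15 minutes at 16 °C, since warmer, longer incubations can let regulators release kinase without ATP.

Expect loaded complexes to largely withstand ATP alone but come apart when both regulators join it. Faster exchange remains an inference until you measure ADP leaving directly.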